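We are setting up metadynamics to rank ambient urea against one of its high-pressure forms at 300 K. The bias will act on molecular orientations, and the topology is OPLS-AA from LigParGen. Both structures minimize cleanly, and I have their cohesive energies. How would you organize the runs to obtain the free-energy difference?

Run the ambient crystal without bias first, and watch whether it stays ordered. Give a roughly 5 × 5 × 5 supercell at least 10 ns at 300 K and 1 bar, with independently adjusting axes, then repeat using tabulated OPLS-AA.

Despite the shared name, these are effectively distinct force fields. Expect LigParGen's version to jam into a dense amorphous solid, apparently because its charges are much stronger. That goes beyond misranking polymorphs, since one of your end states disappears. Good minimized cells and cohesive energies cannot exclude it. Apply bias only once your chosen model holds the experimental packing.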